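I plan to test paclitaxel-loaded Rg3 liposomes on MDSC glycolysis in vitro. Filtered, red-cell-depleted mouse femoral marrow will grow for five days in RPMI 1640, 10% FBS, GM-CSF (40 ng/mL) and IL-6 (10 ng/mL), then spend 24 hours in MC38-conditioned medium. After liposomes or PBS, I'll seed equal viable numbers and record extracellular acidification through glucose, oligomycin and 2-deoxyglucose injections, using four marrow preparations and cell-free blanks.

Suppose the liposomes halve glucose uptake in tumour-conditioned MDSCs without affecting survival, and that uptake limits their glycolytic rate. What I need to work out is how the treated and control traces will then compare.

The treated trace should run below the control once glucose is added. Both will start low in glucose-free medium, but with uptake halved and limiting, the glucose-induced rise should be roughly half as large. Oligomycin increases demand for glycolytic ATP, but cells short of incoming glucose have little room to respond, so the gap should persist or widen. After 2-deoxyglucose, both should fall to a similar floor.

What could undo this is that acidification also comes from respiratory CO2, so treated cells that compensate by respiring more could mask their lower lactate output. That would need CO2 to supply much of the signal, which is unlikely in these strongly glycolytic, cytokine-driven cells. Oligomycin also suppresses most respiration in both groups, so compensation might soften the difference after glucose but could not hide the lower plateau that follows.

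The straightforward reading therefore holds. For equal viable numbers, treated MDSCs will show roughly half the glycolysis and a clearly lower glycolytic capacity, with little change in non-glycolytic acidification.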